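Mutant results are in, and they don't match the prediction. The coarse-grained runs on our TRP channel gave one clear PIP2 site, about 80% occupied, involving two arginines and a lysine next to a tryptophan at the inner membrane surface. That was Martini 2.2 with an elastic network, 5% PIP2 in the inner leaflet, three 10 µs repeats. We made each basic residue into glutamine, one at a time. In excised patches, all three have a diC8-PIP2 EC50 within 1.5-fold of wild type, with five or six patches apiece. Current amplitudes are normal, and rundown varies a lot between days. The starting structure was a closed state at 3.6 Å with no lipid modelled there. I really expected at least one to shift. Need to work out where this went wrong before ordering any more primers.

My best bet is that you found a patch that attracts PIP2 but doesn't control gating. Martini readily collects PIP2 on basic clusters, and an elastic network around a closed state can hide an activating site that forms on opening. Your EC50 reports activation, which 80% occupancy doesn't predict.

Next likeliest is redundancy, with the two remaining charges holding the lipid in each single mutant. Less likely, rundown is masking a shift, although probably only a modest one.

Before ordering anything, simulate the three singles and the triple glutamine mutant, comparing residence times as well as occupancy, ideally at 1 to 2% PIP2 to avoid saturation. If the singles still bind and only the triple loses it, your experiments haven't yet tested the site, and the triple is the construct to make. If the singles already lose binding, the site is probably irrelevant to activation. In that case, simulate an open or PIP2-bound structure, or a model based on a homologue, and check its map for lipid density. Also check whether basic loops are missing from your structure.

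For the next recordings, interleave wild type on the same days, bracket doses with saturating diC8-PIP2, and include a known PIP2 mutant if one exists. Recovery after voltage-sensitive phosphatase activation offers an independent test with native PIP2. If the triple also behaves normally, move on from this site.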